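A repeated or continuing challenge often produces less response than a fresh one, probably because living systems adjust.

Knockout cells under mild, permanent stress can look normal on the usual protein and RNA markers, possibly because feedback damps those signals. A sensitive fluorescent reporter can nevertheless show that their stress pathway is active.

Flies given electrical pulses at rising voltages can appear resistant to seizures, because the early, weak pulses apparently suppress later responses, possibly by depleting synaptic vesicles. Genotypes are affected unequally, even on identical schedules. In both cases, history can conceal an abnormality.

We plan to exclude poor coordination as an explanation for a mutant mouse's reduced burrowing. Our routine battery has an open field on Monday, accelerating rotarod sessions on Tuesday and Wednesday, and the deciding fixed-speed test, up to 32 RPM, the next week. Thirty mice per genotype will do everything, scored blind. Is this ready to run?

The deciding test repeats a challenge, so it may draw a blunted response. The cases correspond in pattern, with no common mechanism implied.

- **Earlier exposure:** chronic stress, weak pulses, accelerating sessions.
- **Reassuring result:** normal markers, no seizure, normal latency to fall.
- **What may be missed:** pathway activity, susceptibility, poor coordination.

Mutants may catch up at every speed, probably through learned skill, and a movement problem could then be mistaken for low motivation to burrow. As with the flies, treating the groups alike is no protection. Nor are large groups or high speeds.

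Change the order before starting. Put the fixed-speed test ahead of all other rod sessions, or reserve naive littermates for it. If only experienced mice are available, add two trials with rapid reversals, alongside the familiar protocol at the same age. Report any null with the number and timing of earlier trials, stating that compensation remains possible.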